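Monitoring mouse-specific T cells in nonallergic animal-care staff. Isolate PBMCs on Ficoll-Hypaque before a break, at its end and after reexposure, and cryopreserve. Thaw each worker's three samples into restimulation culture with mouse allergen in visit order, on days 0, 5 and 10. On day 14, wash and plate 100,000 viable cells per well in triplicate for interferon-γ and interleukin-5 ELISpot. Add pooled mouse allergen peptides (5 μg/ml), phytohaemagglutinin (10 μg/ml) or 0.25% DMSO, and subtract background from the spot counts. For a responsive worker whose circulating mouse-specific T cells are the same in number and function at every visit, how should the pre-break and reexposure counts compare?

I start with what makes a spot: one cell secreting cytokine among the 100,000 viable cells plated. That reflects the frequency of responsive cells at the end of culture, which depends on both their starting frequency and how far they have expanded.

With thawing on days 0, 5 and 10 and a common assay on day 14, the pre-break sample gets 14 days with allergen, the end-of-break sample nine, and the reexposure sample only four. Could that matter enough? Rare memory cells spend their first couple of days recovering and becoming activated, then divide roughly daily. By day four I would expect little enrichment, whereas two weeks could give roughly tenfold to a hundredfold or more. Plating equal viable numbers preserves that difference.

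Could anything offset it? The four-day cells may still be secreting in response to the culture allergen, but that raises the DMSO background too and is subtracted. The oldest culture could decline if poorly fed, but with normal maintenance I doubt that would cancel its head start. Phytohaemagglutinin could look strong in all three, since it stimulates T cells regardless of specificity.

So for this unchanged worker, I expect pre-break counts to be substantially higher than reexposure counts, for interferon-γ and for interleukin-5 wherever it is detectable. Reexposure counts may be near background, falsely suggesting that returning to mice suppresses the response. I would thaw all three samples together and culture them identically for 14 days, or keep the staggered thaws and run the ELISpots on days 14, 19 and 24.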